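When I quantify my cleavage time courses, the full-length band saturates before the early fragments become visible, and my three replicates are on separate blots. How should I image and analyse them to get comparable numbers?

Take a short and a long exposure of each blot, quantify only unsaturated bands, and normalise within each blot before combining replicates. Separate blots are fine, provided each carries a complete replicate with the conditions you want to compare.

- Use a digital imager with saturation warnings on. For ECL, try 1, 5, 30, 120 and 300 seconds. Choose one exposure for all full-length bands and one for all fragments, and measure the raw 16-bit files. Near-infrared fluorescence is better if available, because its signal is stable and its linear range is usually wider.

- Check linearity with a twofold dilution series of a partly cleaved sample. If the signal stops tracking the load, or bands have hollow centres, use less sample or antibody, since shorter exposures won't fix that.

- Run the same partly cleaved reference on every gel. Freeze plenty of single-use aliquots so it lasts the project.

- Subtract local background consistently and, for lysates, correct loading with a total protein stain. Divide each full-length value by its own time zero, and each fragment by the reference fragment in the same image. Don't normalise fragments to time zero, which is mostly noise.

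If both bands are linear in one image, I'd use fraction cleaved instead, calculated as fragment divided by the sum of fragment and full length. This cancels loading differences, but assumes the fragment is stable and transfers similarly, so check that the sum stays roughly constant. Never add raw values from different exposures.

Fit each replicate separately, using a single exponential if it describes the data, and report the mean rate constant or half-life with its SD and all three values. Compare log rate constants between conditions, paired by blot. For very early cleavage, use the initial slope of fragment appearance, since a 5% loss of full length is too small to measure reliably.

If your existing images are all saturated, reimage the membranes or rerun with about a quarter of the load, because software can't recover clipped signal.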